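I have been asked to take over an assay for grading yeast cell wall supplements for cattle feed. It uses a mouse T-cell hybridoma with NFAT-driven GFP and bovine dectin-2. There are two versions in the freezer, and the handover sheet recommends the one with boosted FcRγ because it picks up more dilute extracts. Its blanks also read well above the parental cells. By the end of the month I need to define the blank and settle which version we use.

What is actually in my blank? There is no yeast, but there are cells covered in glycans, plus serum. An adaptor boost that reveals dilute extract could equally reveal weak binding to the culture itself. That is my leading hypothesis, and if it holds, calling the blank ligand-independent would be wrong. The idea rests on one engineered line, so I need to test it for the bovine receptor.

I'll first compare parental cells with cells given receptor, extra adaptor or both. That only tells me whether the receptor is required.

Competition is the informative experiment. I'll confirm that mannose blocks this receptor's response to extract and that galactose doesn't. Then I'll grow three flasks, with 25 mM mannose, 25 mM galactose or no addition, for about 48 hours so that existing GFP can clear. A 16-hour mock stimulation and flow cytometry follow. Mannose could dim cells metabolically, so I'll also check that it spares an unrelated route to NFAT, such as CD3 stimulation.

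A selective fall would let me record likely self-recognition, without saying whether the ligand is on the same cell, a neighbor or a serum protein. Whatever remains could be unblocked binding, old GFP or spontaneous signaling.

Now, which version? Grading means telling amounts apart, and the boosted cells could be worse at that despite their brightness and lower EC50. I'll collect roughly 100,000 cells per version over ten doses, from none to saturating. From binned GFP I'll get I = H(dose) + H(GFP) − H(dose, GFP), using H = −Σp log₂p, and maximize over dose probabilities for capacity.

Thinly filled bins will flatter the result. I'll therefore subsample at several N and take the intercept against 1/N, with a bin count on the plateau where permuted labels give about zero. Comparing the variance of dose means with the mean within-dose variance will show whether the boost added signal or mostly noise. I'll recommend the version with the higher capacity.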